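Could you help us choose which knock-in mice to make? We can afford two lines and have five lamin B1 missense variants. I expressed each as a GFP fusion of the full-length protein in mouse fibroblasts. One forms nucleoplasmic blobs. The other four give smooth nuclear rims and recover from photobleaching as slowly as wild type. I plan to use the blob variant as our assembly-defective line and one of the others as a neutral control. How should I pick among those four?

None has yet qualified as neutral. Lamin B1's farnesyl anchor can hold poorly assembled protein at the envelope and slow its movement, so both readouts could look normal for the same wrong reason. Before ordering mice, do the following.

1. Block farnesylation in wild type and all five variants by changing the C-terminal CaaX cysteine to serine. Run these beside the originals in the same fibroblasts at similar expression.
2. Score nuclear versus cytoplasmic signal in about 200 cells per construct at 24 and 48 hours. Bleach the rim, nucleoplasm and cytoplasm separately.
3. Judge each variant against wild type with the same tail, since anchor loss itself weakens the rim.
4. Check your finalists, including the blob variant, by pelleting purified protein, remembering that aggregates also sediment.

Choose a control that matches wild type in both backgrounds and in solubility. Reject any that becomes more mobile or cytoplasmic than wild type once both are unanchored. Evidence for masking is limited to fly lamin, so these pairs are your check in mouse. Endogenous lamins could still cover a defect.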